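One patch of HIV integrase binds both viral RNA and the host protein INI1. Mutating it disrupts both contacts, so blaming the resulting defects on lost RNA binding goes beyond the evidence, even when the protein folds normally.

Likewise, cutting a long predicted secretion signal off a fungal protein can stop a plant receptor detecting it, perhaps because the cut takes residues needed for stability or recognition. In both cases, more is lost than was intended.

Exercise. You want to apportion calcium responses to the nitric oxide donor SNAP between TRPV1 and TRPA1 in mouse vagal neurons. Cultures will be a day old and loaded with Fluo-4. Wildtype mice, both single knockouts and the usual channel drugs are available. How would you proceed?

Solution. A knockout, like those altered proteins, may lack more than its intended function. If TRPA1 suffers when TRPV1 goes, TRPV1's share will be inflated. Unlike overlapping binding sites, however, two channels can be separated with drugs.

In dorsal root ganglion neurons, deleting TRPV1 can nearly silence TRPA1's SNAP responses, although mustard oil still works and brief blockade largely spares them. Evidence is sparse and differs between labs and agonists, so vagal neurons need their own test.

Assign components in wildtype cells, applying 1 µM BCTC for TRPV1 or 100 µM AP-18 for TRPA1 three minutes ahead. Compare amplitudes and counts with each knockout. Where only deletion removes a component, attempt rescue by ten minutes' pretreatment with 100 µM forskolin and 50 µM m-3M3FBS.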